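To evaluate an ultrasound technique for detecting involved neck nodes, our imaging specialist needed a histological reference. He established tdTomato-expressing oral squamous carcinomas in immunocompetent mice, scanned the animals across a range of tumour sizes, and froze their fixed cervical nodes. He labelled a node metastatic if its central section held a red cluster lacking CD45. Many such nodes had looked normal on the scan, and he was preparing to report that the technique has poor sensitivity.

Some of the supposedly missed nodes may contain no cancer. Tumour-derived tdTomato can build up on follicular dendritic cells whether or not the tumour has spread. These cells form CD45-negative clusters, so his reference could penalise the scanner for correct negative calls. The behaviour is known from a single mammary carcinoma model, and its extent in oral tumours needs checking directly.

He should rebuild the reference, starting with the animals. Nodes should be compared at matched primary sizes, with tumour weight and time since implantation recorded, so that growth does not confound the comparison. Each node needs cryosections from at least three separated depths. Because a sensitivity claim depends on small deposits, sampling right through is preferable here.

The decisive change is to add CD21/35 and IgD to DAPI and native tdTomato. IgD outlines the follicles, and bright CD21/35 identifies the dendritic networks within them. Any red lattice that follows those networks is excluded. Neighbouring sections stained for CD169 and LYVE-1 will identify sinus macrophages and lymphatics, and dots of reporter inside macrophages are excluded too.

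A reader who has not seen the scans should then mark only intact, nucleated cells with reporter-filled cytoplasm and none of those markers. Candidates beside follicles require confocal z-stacks. Podoplanin is unsuitable for removing stroma, as tumour cells may express it too. Each mouse is classified using a cutoff fixed in advance, with individual node calls kept for comparison with the scans. Percentage burden is 100 × summed confirmed tumour area / summed node area.

Finally, he should quantify the network-associated red area on its own and reopen any positive call based solely on follicles. Nodes draining a labelled tumour that rarely metastasises provide a useful picture of transferred reporter. Neither enlargement nor germinal centres should count as confirmation. Only then can he recalculate sensitivity.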